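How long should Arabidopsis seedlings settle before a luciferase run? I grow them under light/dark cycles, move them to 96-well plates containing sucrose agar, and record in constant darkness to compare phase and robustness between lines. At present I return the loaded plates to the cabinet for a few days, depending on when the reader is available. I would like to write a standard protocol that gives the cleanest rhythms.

Start recording at dusk on the day you transfer. Finish entrainment on the growth plates and move the seedlings late in the light period, at about six days old. When the reader is busy, stagger sowing and transfer so that loaded plates never wait.

A settling period sounds helpful, but additional cycles in wells can make rhythms fade faster and periods scatter more. Expect peaks to slip roughly an hour per cycle over the first few days, with perhaps a quarter of seedlings unfittable after three. Unequal waits can therefore pass for differences between lines.

When scoring robustness, give the percentage of failed fits and assign each failure a relative amplitude error of 1 before averaging over all seedlings. Otherwise, a line benefits from losing its worst traces.

The cause is unknown, and the evidence comes from one laboratory, mostly using CCR2:LUC for robustness. To check your setup, compare seedlings of equal recording age after zero to three cycles in wells. Do that before applying this advice to constant light, sucrose-free medium or larger vessels.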